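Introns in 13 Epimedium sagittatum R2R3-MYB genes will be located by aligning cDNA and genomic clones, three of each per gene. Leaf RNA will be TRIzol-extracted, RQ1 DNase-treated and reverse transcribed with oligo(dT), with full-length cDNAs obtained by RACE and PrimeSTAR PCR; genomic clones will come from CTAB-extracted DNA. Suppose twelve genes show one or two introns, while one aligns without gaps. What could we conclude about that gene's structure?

Let's ask what gives us a gapless alignment. Either the gene has no intron in that stretch, or our supposed cDNA came from genomic DNA or unspliced RNA.

We can put rough numbers on the DNA first. A microgram of leaf RNA holds around ten billion mRNAs, so even a transcript at one per million supplies ten thousand copies, or perhaps a few thousand after reverse transcription. If TRIzol leaves 10 ng of DNA, and a haploid genome weighs a few picograms, we have a few thousand gene copies before DNase and a few tens after 99% digestion. The cDNA should win comfortably unless this gene is nearly silent in leaves. Recovering a polyadenylated 3' RACE product argues that it is expressed, and the twelve spliced genes show that the preparation generally reports RNA.

What about unspliced RNA? Splicing usually takes minutes, whereas mature messages last tens of minutes to hours, and oligo(dT) favours the mature pool. PCR also favours the shorter, spliced product. We would need predominant intron retention to get three unspliced clones out of three.

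The sequence itself checks both possibilities. The usual R2R3-MYB introns interrupt the DNA-binding repeats, and roughly a hundred or more bases of AT-rich intron would almost certainly introduce a stop, shift the frame or leave an obvious insertion. A continuous reading frame with intact R2 and R3 repeats leaves little room for a hidden intron.

So, with that reading frame in hand, we can conclude that this gene is intronless across the region compared, which is a recognized arrangement in a minority of plant R2R3-MYBs. A reaction without reverse transcriptase is a cheap confirmation. If our genomic clones run only from start to stop codon, we should describe the coding region as intronless and leave the untranslated regions open.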